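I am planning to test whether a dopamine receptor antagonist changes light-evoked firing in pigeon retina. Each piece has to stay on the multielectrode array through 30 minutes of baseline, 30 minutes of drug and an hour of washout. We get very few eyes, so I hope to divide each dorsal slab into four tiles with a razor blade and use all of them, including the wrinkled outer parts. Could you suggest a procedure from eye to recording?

Most people would start by cutting tiles and trusting high magnesium to protect them. In chick retina, however, corners tend to trigger spreading depression even in raised magnesium. The depolarisation sweeps a few millimetres per minute and can shut down responses throughout a tile. During your treatment period, that could pass for a drug effect. Settle for fewer pieces, each rounded and taken from retina that never folded.

1. Under infrared illumination, in oxygenated high-magnesium Ringer, open the eye with minimal cutting. Divide it along the dorsoventral axis and clear the vitreous.
2. Excise a roughly 4 mm square through all layers of the central dorsal region, avoiding the pecten, optic disc and area centralis.
3. Set it on filter paper with the ganglion cells facing down, and touch the paper to absorbent tissue to flatten it.
4. Strip off the sclera, choroid and pigment epithelium. Return the paper to solution and free the retina.
5. Discard whatever wrinkled or folded. Aim for a piece 2–3 mm wide, but accept less to exclude those parts.
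6. Before moving it, snip away every corner until the edge is one continuous curve. Keep orientation on paper. A biopsy punch would also avoid corners, but it is untested here and might crush the rim.
7. Transfer by spoon, holding the margin so it cannot swirl, then pare off the grip mark without creating new angles.
8. Arrange it ganglion-cell-side down with a fine brush, draw off the liquid, and cover it with Ringer the moment it meets air.
9. Wait about 30 minutes for attachment, and run normal-magnesium Ringer at 37 °C.

The case for rounding is observational, and applying it to pigeon is an extrapolation. Require steady flash responses across the piece before adding drug. If you see a milky front spreading, distrust that run and examine its starting point for damage you can avoid next time.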